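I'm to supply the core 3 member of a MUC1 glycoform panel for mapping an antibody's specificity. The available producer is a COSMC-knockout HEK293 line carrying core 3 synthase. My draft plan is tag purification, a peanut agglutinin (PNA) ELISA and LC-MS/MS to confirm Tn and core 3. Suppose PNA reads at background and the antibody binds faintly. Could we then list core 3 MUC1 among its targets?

Not yet, because faint binding could come from a minor glycoform. This very kind of line yields small amounts of MUC1 glycopeptides assigned as core 1 by MS, and the PNA assay seems to let them through. Experience differs across labs, which means I have to look at our batch. My draft search would make it appear clean simply by never asking about core 1.

So I'll desialylate and digest some antigen, then permit Hex1HexNAc1 (+365.1322 Da) as a variable serine and threonine modification next to Tn (+203.0794 Da) and the core 3 species. An extra hexose won't convince me, since core 3 with galactose is the same weight as core 1 with Tn elsewhere on the peptide. I want electron-transfer fragments showing Hex1HexNAc1 on just one residue.

For this panel, core 1 has to be absent, or I could credit the antibody with the wrong target. Moving the core 3 engineering into a C1GALT1 knockout is a workable option, as that eliminates the core 1 synthase. I'll request that line and release its antigen once MS has verified it.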